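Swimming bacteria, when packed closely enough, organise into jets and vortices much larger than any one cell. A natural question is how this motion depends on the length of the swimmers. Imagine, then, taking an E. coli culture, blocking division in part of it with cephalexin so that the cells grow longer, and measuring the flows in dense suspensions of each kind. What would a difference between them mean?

It could mean that length matters, or that you have made the cells sticky. Those who work with cephalexin know that it can greatly increase clumping in wild-type W3110, and seeing cells swim normally does not exclude clumps.

So whenever you elongate cells, inspect them. Put both populations through the same washes, bring them to the highest volume fraction you will use, and follow them by microscope for the length of the experiment. A swirl comes apart, whereas a clump travels as one piece. Count the clumps.

If there are none, carry on. If either population clumps and your strain carries flu, the gene for Antigen 43, try the deletion at both lengths, then reassess dispersal and swimming. In W3110, start with that mutant. It has a good working record, although why the drug promotes clumping remains unsettled.

For W3110 Δflu, going from 2 to 4 µm weakens collective motion in channels 30 to 50 µm high and changes nothing at 8 µm. Whatever your strain, match volume fraction and height, and credit length only when both suspensions are dispersed.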